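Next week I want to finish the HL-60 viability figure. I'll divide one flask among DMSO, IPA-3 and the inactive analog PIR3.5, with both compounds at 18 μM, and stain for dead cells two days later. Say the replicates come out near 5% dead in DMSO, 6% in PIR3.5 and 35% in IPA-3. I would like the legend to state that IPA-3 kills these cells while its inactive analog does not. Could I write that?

HL-60 makes me pause, since PIR3.5 can kill about 90% of these cells at 20 μM over 48 hours, and then it is useless as a background. But my supposed counts put it level with DMSO, using my own lot, stock and dose, in a split of the same flask. Whatever causes that toxicity elsewhere, it would not be affecting this experiment. The control would be usable, and my sentence makes no claim to have proved PAK dependence. With those numbers, I'll show all three bars and write the legend as planned.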